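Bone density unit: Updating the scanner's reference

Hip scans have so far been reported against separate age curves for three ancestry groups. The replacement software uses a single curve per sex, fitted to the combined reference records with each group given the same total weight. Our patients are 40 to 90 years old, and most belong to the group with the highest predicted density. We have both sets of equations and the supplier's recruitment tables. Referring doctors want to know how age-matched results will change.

Do not announce that patients from the highest group will all score better. Equal total weights do not balance the groups at each age. If the group with the densest bones supplied most of the oldest volunteers, the combined curve can mistake their growing share for slower bone loss. Since it is a new fit, it can even rise above all three earlier curves.

1. Evaluate the old and new equations at every age from 40 to 90, separately by sex, and mark any crossings. This is the most important step, because it shows directly whose results will move in which direction.
2. Convert each result as new percent predicted = old percent predicted × old prediction / new prediction. Wherever the new prediction is higher, the patient loses points with no change in bone. Summarize by age and sex, since an overall mean can hide opposite shifts.
3. Calculate relative annual loss for each curve as 100 × [P(age) − P(age + 1)] / P(age), where P is predicted density. If the new curve is flatter, a patient following the old one will seem to deteriorate on repeat scans.
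4. Within each age band, multiply each group's count by its weight and divide by the sum of those products. Shares that trend with age warn that recruitment has shaped the slope. Confirming that explanation would require refitting.
5. Rescore against the simple average of the three old predictions. This needs no ancestry assignment and holds the mix fixed at every age, so it shows whether a conclusion depends on the new fit.
6. Tell referrers the direction of change for each age range, and report both scores where interpretation differs. Comparing equations cannot establish which better reflects healthy bone, so check the tables for thinly sampled ages and mention them.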